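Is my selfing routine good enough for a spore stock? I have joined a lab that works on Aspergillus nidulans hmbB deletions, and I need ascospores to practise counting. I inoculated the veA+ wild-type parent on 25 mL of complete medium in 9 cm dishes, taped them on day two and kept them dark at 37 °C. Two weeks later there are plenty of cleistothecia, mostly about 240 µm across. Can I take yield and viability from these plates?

Yes, use the plates you have.

Taping becomes a problem when the strain lacks hmbB. Those mutants make mostly tiny, nearly barren cleistothecia on taped plates, and also on unsealed plates of ordinary depth. They need 40–45 mL of agar per 9 cm dish, left unsealed, to form some full-sized bodies at the colony perimeter. These take four to six weeks to fill with spores, and viability drops during the wait.

You inoculated the wild-type parent, which fruits with or without tape. Your 240 µm bodies are within its usual range of about 180–300 µm, so there is no reason to repour or wait another month.

Clean at least ten cleistothecia, measure them and crush each separately in a known volume. Count the ascospores in a haemocytometer and scale up to the whole suspension. Expect roughly 100,000 to a million per body. Then spread a few hundred spores per plate and calculate percentage viability as 100 × colonies / ascospores plated. Something near 30% is normal.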